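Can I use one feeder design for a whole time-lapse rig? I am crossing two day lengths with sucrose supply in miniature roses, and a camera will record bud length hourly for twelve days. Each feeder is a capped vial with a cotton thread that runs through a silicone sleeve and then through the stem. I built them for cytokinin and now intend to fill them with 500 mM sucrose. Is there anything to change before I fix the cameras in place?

Yes, take the thread out of the design. At 300 mM or above, sugar can crystallize on cotton despite protection from drying, so your sleeve cannot guarantee the dose. Keep 500 mM and let the leaf at the filmed node take it up directly. Strip that leaf to its two lowest leaflets and immediately submerge the cut end of its central stalk, the rachis, in the vial. Keep it covered with liquid, and recut by 0.5 cm on day seven. Late uptake is poorly documented, so compare weight loss with a plant-free vial.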